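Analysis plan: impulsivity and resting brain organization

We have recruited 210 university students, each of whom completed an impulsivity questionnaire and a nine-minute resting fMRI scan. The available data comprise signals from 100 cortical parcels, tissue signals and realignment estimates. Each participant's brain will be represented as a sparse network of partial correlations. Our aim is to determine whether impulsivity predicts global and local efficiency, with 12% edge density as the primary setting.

Parcel signals arise from neural activity mixed with widespread artifacts of head movement, which varies among participants. Graphical lasso metrics retain motion dependence at approximately 5–25% density and mostly lose it above that. We will therefore remove the global signal before estimation. Modeling it as another node would be expected to leave that dependence intact.

Nuisance regression will cover drift, white matter, cerebrospinal fluid, six realignment parameters, their lagged values and both sets of squares. Each parcel will then be fitted as x = a + b·g + e, where g is the global signal, and e will enter graphical lasso. A parallel analysis will omit global regression, which can distort between-person comparisons.

Individual penalties will yield matched densities spanning 2–50%. Because supporting evidence is limited, we will compare the pipelines' metric–displacement correlations at each density by paired bootstrap over participants.

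The final model will be efficiency ~ impulsivity + mean framewise displacement + mean pairwise correlation. Should impulsive students move more, adjustment may absorb some true effect.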